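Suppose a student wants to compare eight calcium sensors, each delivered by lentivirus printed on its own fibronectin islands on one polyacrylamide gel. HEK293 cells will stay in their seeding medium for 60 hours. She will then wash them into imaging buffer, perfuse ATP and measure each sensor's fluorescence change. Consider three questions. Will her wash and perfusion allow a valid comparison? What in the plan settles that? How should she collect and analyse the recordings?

**Will the comparison be valid?** Yes, the planned liquid handling is suitable. Rinsing causes trouble when these arrays are being set up: a wash before HEK293 cells are seeded, or just after they attach, increases the mixing of constructs between islands. Her schedule includes neither.

**What settles it?** The first wash comes at 60 hours. Established HEK293 arrays tolerate washes and perfusion during imaging at two to three days, whatever the mechanism behind the early mixing. She will also finish before day four, when the cells form mounds that lift off easily.

**How should she collect and analyse the recordings?** She should exchange the medium for warm imaging buffer, start perfusion, record a baseline and then apply ATP. A few cells can express a neighbour's sensor even after undisturbed seeding, so she should exclude unusually bright sub-regions, and those whose time course disagrees with the rest, before averaging each island. After background subtraction, the response is (F − F₀)/F₀, where F₀ is baseline fluorescence. She should wash and perfuse at 60 hours as intended.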